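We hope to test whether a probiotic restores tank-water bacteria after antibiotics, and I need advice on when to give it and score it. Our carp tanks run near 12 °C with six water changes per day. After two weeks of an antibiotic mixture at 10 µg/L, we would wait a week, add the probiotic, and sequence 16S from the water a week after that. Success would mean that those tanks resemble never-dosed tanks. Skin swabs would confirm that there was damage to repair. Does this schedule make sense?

Water in tanks like yours becomes hard to distinguish from controls within a week of stopping antibiotics, without any probiotic. Your schedule could therefore award success to a product that does nothing. Skin stays detectably altered longer, but swabs cannot show that the water still needs repair. One suspicion is that flushing clears the water sooner, though I wouldn't bet the design on it when extra swabs could just be revealing a remnant that both share.

Run a pilot with at least four dosed and four undosed tanks, sampling at baseline, the final dose and one week of washout. On each date, compare dosed-to-control Bray–Curtis distances with those among controls at equal read depth. Follow affected taxa too, since Sphaerotilus can stay depleted for two clean weeks.

My first try would be to score each sample by that same-day divergence, with persistent taxon losses as a second endpoint. Add an antibiotic-only group, start the probiotic when dosing stops, sample during that first week, and credit it only with improvement beyond the antibiotic-only tanks.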